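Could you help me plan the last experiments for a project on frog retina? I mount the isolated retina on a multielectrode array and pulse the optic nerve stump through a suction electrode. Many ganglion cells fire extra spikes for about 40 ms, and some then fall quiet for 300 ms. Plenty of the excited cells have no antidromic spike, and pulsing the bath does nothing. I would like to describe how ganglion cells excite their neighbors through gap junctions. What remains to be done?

You still need to find out whether the extra spikes require gap junctions. Stimulating the nerve may briefly change a cell's own excitability, and neither a missing antidromic spike nor your bath control excludes that.

Choose cells firing above 1 Hz and give 100–200 shocks in darkness, 1–1.5 seconds apart. Use bin edges of 0, 10, 20, 40, 80, 160, 320 and 640 ms. Compare each bin's rate with the 320 ms before the shock, bootstrapping trials with Bonferroni correction.

The decisive step is to repeat this on the same cells in 100 µM meclofenamic acid, scoring excitation and silence separately. Loss of the silence shows that the blocker acted. If the extra spikes remain, coupling alone is unlikely to explain them, and the silence is your better evidence of feedback. In a separate run, test whether the silence also needs inhibition, using 100 µM picrotoxin with 1 µM strychnine.

I expect the excitation to survive, but the evidence is thin and comes from salamander. Even if frog agrees, call altered excitability only plausible, since blockade can be incomplete.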